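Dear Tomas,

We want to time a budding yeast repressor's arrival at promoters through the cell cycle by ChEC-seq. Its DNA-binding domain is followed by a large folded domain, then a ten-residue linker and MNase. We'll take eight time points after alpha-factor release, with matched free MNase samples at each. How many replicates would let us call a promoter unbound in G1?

Changing chromatin accessibility is the usual concern, but your matched controls address that. I'm more interested in the bulky domain and short connector between the binding site and your detector. A probe propped away from its target may never make contact, and repetition can't recover a signal that isn't generated.

Your folded domain could be such a prop, making bound promoters look empty in every replicate. This is only a suspicion, since some short fusions work and ten residues is an untested length. However, C-terminal Rap1 fusions lose detectable cutting at eight, probably for this reason, while Abf1 and Reb1 gain no precision.

So use the established linker of about 33 residues, including its triple FLAG, and try ten only alongside it. Confirm calcium-dependent cleavage, then pilot 10–60-second digests at known targets, in a phase when they are bound. Set your replicate number from the signal and scatter in that pilot.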